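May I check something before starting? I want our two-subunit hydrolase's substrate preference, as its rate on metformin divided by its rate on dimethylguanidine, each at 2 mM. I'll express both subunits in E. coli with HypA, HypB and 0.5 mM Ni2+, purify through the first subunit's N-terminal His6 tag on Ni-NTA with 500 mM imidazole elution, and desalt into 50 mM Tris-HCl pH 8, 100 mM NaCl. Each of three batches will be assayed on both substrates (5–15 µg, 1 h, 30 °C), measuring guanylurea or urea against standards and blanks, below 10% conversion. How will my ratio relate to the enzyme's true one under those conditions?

Ni-NTA captures the tagged subunit whether or not its partner is attached, and nickel loading may be incomplete, so some of the protein you weigh into the assay could be inactive. That would lower both specific activities. Would it shift their ratio, though? Each rate is the amount of active enzyme multiplied by its turnover on that substrate, and you test both substrates with the same batch, so the active fraction cancels. To bias the ratio, you would need a second active species with a different preference, and nothing here points to one.

Staying below 10% conversion keeps substrate above 1.8 mM, so depletion costs either average rate about 5% at most. Each turnover gives one guanylurea or one urea, and your standards and blanks put those on the same molar scale.

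So, normalized for protein added and calculated within each batch, your ratio should match the true preference at 2 mM within assay error, even if absolute activities differ between batches.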